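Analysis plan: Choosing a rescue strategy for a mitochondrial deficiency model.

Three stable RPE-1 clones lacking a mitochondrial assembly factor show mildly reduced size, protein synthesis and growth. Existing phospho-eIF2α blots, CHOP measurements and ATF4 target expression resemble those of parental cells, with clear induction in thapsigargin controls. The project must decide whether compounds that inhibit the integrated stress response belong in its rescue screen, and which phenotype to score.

**Rationale.** The existing results will not be used to exclude these compounds. Long-term adaptation may mute all three markers together, and thapsigargin establishes detection only for large responses. The decision will rest on ATF4 translation, followed by a test of each phenotype.

**Reporter.** Parental cells and all clones will receive a red fluorescent protein preceded by ATF4's two upstream open reading frames. GFP, driven by its own copy of the same promoter, will account for promoter activity and general translation. Transduction will stay below 50%, with identical sorting gates throughout.

**Treatments.** Every line will receive vehicle or 500 nM ISRIB for 24 hours. Thapsigargin at 250 nM overnight will verify that the reporter responds. These starting doses will be titrated for RPE-1.

**Primary outcome.** On each of four days, we will acquire at least 5,000 single cells per sample by flow cytometry and compute red/GFP per cell. R is the sample's median divided by that day's vehicle-treated parental median. Days are the replicates, and their variability will determine whether more are required.

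**Specificity.** We will express either the blue-tagged assembly factor or the blue tag alone and compare R among blue-positive cells. Each color will be examined separately, because GFP loss can mimic induction. We will test the genotype-by-treatment interaction, since ISRIB can also reduce the parental signal.

**Decision.** Activation requires R reproducibly above 1 across clones, with movement toward parental values under both ISRIB and re-expression. If this is met, we will measure size, synthesis and growth separately after about a week of ISRIB or vehicle. Inhibitors will enter the screen only for phenotypes that improve, because an active response need not cause every defect.

**Limitations.** This approach has had little validation, and its detection limit is unknown. Where feasible, we will corroborate it by looking for increased ribosome footprints on endogenous ATF4 without a corresponding mRNA increase.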